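Can a mouse seem to lose its taste for sugar while drinking as much of it as ever? It can, because preference is sugar solution divided by all fluid drunk. An unfamiliar injection can increase water intake, probably through stress, and the score drops.

Likewise, a resting cell can seem to lose calcium. The dye Fura-2 is read as a ratio of signals excited at two wavelengths. If the numerator fades faster than the denominator, the trace sinks and later peaks look smaller. In each case, we misread the result because the comparison signal goes its own way.

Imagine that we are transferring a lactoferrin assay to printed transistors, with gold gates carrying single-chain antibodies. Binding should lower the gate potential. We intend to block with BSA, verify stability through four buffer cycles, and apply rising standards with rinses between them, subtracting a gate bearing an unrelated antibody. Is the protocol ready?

Think of that unrelated gate as the water bottle, or the second wavelength. With Fura-2, drift shows up beforehand and can be extrapolated. Our risk is closer to the mouse's, since it would begin with the treatment. Blocked nanobody gates can sit quietly in buffer, then rise after meeting protein that washes away. This is unexplained, and single-chain antibodies may or may not share it. If they do, our calibration will be too steep.

Add a pilot, therefore. Hold some sensing and control gates in 10 nM lysozyme in 1× PBS overnight at 4 °C, the conditioning that quiets nanobody controls, and leave others in buffer. Expose both sets to every standard and to lactoferrin-free matrix, and inspect each gate separately. If untreated controls shift, condition all gates, provided that this flattens the controls and leaves the lactoferrin response intact.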